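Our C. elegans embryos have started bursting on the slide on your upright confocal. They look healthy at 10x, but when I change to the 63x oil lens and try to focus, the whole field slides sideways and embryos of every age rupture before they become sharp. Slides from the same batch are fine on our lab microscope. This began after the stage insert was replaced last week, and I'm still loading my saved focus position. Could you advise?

The objective is almost certainly pushing into the coverslip and crushing the embryos. The new insert probably holds the slide at a different height, so please stop loading your saved focus position.

Lower the stage and check that the insert and slide sit flat. Using a spare slide, focus at 10x, lower the stage again, then add oil and switch to 63x. Watch from the side until the lens just touches the oil, and continue with fine focus in transmitted light. Back off if the field slides. Once it is sharp, overwrite your saved positions.

If it still hits before reaching focus, stop and let us check the insert. Either way, we should reset the focus limit and inspect the lens for damage.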